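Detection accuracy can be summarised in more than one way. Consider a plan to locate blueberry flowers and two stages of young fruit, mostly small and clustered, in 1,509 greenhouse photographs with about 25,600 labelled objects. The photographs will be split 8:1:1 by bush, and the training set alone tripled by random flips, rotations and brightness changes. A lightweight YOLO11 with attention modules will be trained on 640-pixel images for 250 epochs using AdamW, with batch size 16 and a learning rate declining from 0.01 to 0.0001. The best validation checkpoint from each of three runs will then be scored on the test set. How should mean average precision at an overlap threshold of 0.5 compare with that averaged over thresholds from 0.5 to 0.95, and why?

It helps to follow one young berry through your pipeline. It is photographed among its neighbours, outlined by an annotator and shrunk into a 640-pixel image, where it might be roughly 16 pixels wide. A correctly sized prediction displaced by two pixels both horizontally and vertically then has an intersection over union of about 0.62. That berry counts as found at 0.5, but missed at seven of the ten thresholds. Passing 0.95 would require subpixel agreement, finer than the annotation itself, especially where petals or neighbouring fruit obscure its edges.

The network also meets each training berry hundreds of times, so memorisation is worth considering. However, you have roughly 20,000 training objects, augmentation and a small model, and validation selects the checkpoint, so late overfitting should largely be discarded. Splitting by bush means that any remaining memorisation earns little on the test set. It could lower both scores somewhat, but cannot reverse their order, because tightening the overlap requirement makes matches harder for the same predictions.

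You should expect mAP50 to be substantially higher than mAP50–95 in all three runs. As a rough illustration, 80–85% at 0.5 might accompany 45–60% across thresholds. The first mainly measures whether flowers and fruit are found and correctly classified, while the second also demands precise box edges, which are difficult for small, clustered objects. Report both, giving more weight to mAP50 if the aim is counting.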